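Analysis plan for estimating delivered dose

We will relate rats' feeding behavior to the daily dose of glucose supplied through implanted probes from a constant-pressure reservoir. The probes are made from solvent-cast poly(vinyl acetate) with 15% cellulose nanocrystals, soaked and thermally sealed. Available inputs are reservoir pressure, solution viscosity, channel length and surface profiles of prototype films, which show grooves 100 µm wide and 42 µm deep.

These profiles predate sealing, which leaves cast channels only a quarter to half as deep, so they would greatly overstate dose. We will therefore press dried films on their molds at 90 °C for one hour before demolding. Channels will be narrowed to 50 µm, because pressed 100 µm channels can still collapse once implanted.

Bonded cross-sections will supply height h and width w for Q ≈ ΔPwh³(1 − 0.63h/w)/(12μL), where ΔP is pressure drop, μ is viscosity and L is length. Since this flow estimate is approximate and implant evidence is scant, reservoir volume loss will verify each dose.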